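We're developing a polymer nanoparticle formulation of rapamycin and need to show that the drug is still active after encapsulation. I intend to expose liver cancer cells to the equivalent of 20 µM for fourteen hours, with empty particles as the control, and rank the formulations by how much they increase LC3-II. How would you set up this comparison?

Your ranking assumes that more activity means more LC3-II. Yet 40 µM temsirolimus lowers it in RCC4 renal carcinoma cells at 9–16 hours, and your system needs checking for the same reversal. First run trusted free rapamycin against vehicle at your dose and time, at least three times, to establish the direction and limits. Blot phospho-S6 and total S6 too, all without chloroquine. Advance formulations whose LC3-II change against empty particles matches that reference, up or down, and which abolish phospho-S6 while leaving total S6 unchanged.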